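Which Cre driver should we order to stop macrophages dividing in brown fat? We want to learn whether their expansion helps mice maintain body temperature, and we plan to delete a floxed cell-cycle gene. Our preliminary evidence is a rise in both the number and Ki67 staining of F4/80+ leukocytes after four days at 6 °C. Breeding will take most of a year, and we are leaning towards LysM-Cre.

Best answer: Find out which cells are dividing before ordering anything. Cold expands monocyte-derived dendritic cells in this tissue, and they carry F4/80. They probably supply much of your Ki67 while the macrophages arrive by recruitment. You could spend a year blocking division in cells that hardly divide. LysM-Cre also acts in several myeloid populations, so a phenotype would not resolve the matter.

Run one more cold cohort with controls, giving EdU two hours before collection on day three or four. After removing eosinophils and monocytes, define macrophages by CD64 and MerTK together. From what remains, take CD11c+MHCII+ dendritic cells, using CD11b and CD209a to pick out the monocyte-derived ones. Record cells per depot and EdU labelling for each population, then back-gate the labelled events onto those markers.

If cold increases labelling in the macrophages themselves, your cross has a rationale. If the increase belongs to dendritic cells, test macrophage recruitment instead. The case for dendritic cells rests on transcripts without direct flow confirmation, so let this pilot decide.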